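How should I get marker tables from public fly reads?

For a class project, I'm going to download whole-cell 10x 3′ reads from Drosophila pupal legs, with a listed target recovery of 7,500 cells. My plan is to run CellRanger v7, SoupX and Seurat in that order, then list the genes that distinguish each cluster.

Check the cell calls first. In this tissue, v7 routinely calls extra low-UMI barcodes, which can raise SoupX's estimate and cost your marker genes counts. Compare estimates from the default calls and the top 10,500, 9,000 and 7,500 barcodes. If they fall to a plateau and the omitted barcodes lack distinct markers, rerun with `--force-cells=9000`. The low peak in the log-UMI histogram should stay visible, so increase the cap if it vanishes. Trim that peak at the trough, apply your quality filters, and build the tables from the newly corrected counts.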